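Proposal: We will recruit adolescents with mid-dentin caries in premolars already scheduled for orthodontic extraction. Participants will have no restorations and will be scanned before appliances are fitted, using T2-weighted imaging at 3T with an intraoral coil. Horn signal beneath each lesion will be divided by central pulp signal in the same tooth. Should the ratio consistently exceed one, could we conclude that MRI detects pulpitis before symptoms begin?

Review: Metal artifact is the usual objection to dental MRI, but these mouths will contain neither fillings nor brackets. My concern is that one anatomical region serves as the control for another. That assumes the two would match in health. Where they naturally differ, the difference recurs in subject after subject, and its very consistency makes it persuasive.

If human horns normally outshine the central pulp, your ratio will exceed one without any inflammation, and you will have presented anatomy as a diagnostic test. Inflammation reaching the center could even lower the ratio by brightening its denominator.

There are grounds for suspicion in young rat molars at 7T. Their horns are almost always bright when sound and look similar under moderate caries. As inflammation advances, brightness covers more pulp with no detectable increase in its maximum, while the worst affected tissue, at an exposure, is dark. The evidence is limited, and transfer to people is unproven.

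As designed, then, the study cannot take a bright horn as evidence of early pulpitis. Please add sound premolars due for extraction from patients of the same age, with the same coil placement. Use some to define normal horn brightness and reserve others to see whether your rule leaves them negative. Replace the within-tooth ratio with a description of extent and dark foci across adjacent slices, and establish early inflammation by histology after extraction.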